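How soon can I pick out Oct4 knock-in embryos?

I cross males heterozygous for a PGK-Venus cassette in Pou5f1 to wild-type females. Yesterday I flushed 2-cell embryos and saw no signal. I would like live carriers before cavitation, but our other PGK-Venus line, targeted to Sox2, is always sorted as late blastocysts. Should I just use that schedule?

Most people would copy the schedule because the promoter is the same, but you would probably wait a day longer than necessary. A PGK knock-in can become visible when its host gene turns on strongly in the embryo. Sox2 does so in blastocysts, whereas Pou5f1 does so around the 8-cell stage. Your dark 2-cell embryos are therefore expected. Try sorting morulae, when roughly half should glow. The evidence covers just these two loci, so verify your first sort by genotyping bright and dark embryos.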